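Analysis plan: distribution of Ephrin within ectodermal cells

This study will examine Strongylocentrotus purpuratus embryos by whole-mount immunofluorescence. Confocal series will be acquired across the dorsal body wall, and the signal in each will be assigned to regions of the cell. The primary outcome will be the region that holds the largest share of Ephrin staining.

Fixation will be in PEM, a cytoskeleton-stabilizing buffer with formaldehyde added, because this choice can change the primary outcome. We will follow an established urchin formulation, noting that 20 minutes suffices in a modified PEM. So prepared, dorsal ectoderm displays most of its Ephrin staining on threadlike basal cytonemes. Conventional buffered formaldehyde and methanol mark the same tissue but, on the limited evidence available, leave these threads unseen, making cell bodies appear to hold everything. A routinely fixed aliquot will check this with our antibody. The primary analysis will use PEM material and score cytonemes as their own region.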